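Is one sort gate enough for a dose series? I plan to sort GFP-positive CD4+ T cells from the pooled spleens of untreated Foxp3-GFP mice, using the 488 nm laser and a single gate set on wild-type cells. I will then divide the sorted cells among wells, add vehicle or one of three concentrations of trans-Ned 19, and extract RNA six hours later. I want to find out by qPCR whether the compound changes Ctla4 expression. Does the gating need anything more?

One gate is enough, given the order of your steps.

The time to worry is when cells meet trans-Ned 19 before they reach the cytometer. In mouse CD4+ T cells it adds signal to the GFP channel, even with the UV laser off, and any negative cell lifted over a cutoff drawn on vehicle cells is scored as positive. For that design you would compare treated and vehicle cells from a mouse without the reporter. If the treated ones were brighter, one reasonable response would be to gate each dose on wild-type cells given that same dose.

Your cells will have their fluorescence measured before they receive any compound, so it cannot affect which side of the gate they fall on. All the wells then start from the same sorted pool, and your endpoint comes from extracted RNA, with no second pass through the cytometer. A treated wild-type series would control for an exposure that your cells never have at the sort.

Sort with your single gate, split the pool, and add the compound as planned.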